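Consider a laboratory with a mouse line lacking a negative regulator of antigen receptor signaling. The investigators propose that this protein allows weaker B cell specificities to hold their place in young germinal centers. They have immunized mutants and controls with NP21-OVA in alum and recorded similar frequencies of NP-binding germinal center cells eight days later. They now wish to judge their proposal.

A change in competition is visible only when competitors are present. Densely coupled NP engages hapten-specific cells so avidly that carrier-specific cells are scarce even in normal mice. Removing their protection can then change very little.

The remedy is to titrate hapten density. Prepare conjugates bearing approximately three and nine NP groups per OVA, and verify in wild-type mice that the first favors OVA, the second favors NP, and each supports both populations. Repeat this verification for every batch.

Immunize both genotypes with each preparation. On day 8, measure NP and OVA tetramer binding among live B220+ Fas+ GL7+ splenocytes, and calculate for each animal:

Dominance ratio = frequency of the specificity that leads in controls / frequency of the other specificity.

Present the component frequencies, their sum and germinal center size as well. Losing a general restraint on dominance should raise the ratio with both conjugates, although the beneficiary reverses. A constant beneficiary instead calls for examining naive precursors.

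Experience with this design extends to a single gene and time point, and it measures neither sequence diversity nor later selection.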